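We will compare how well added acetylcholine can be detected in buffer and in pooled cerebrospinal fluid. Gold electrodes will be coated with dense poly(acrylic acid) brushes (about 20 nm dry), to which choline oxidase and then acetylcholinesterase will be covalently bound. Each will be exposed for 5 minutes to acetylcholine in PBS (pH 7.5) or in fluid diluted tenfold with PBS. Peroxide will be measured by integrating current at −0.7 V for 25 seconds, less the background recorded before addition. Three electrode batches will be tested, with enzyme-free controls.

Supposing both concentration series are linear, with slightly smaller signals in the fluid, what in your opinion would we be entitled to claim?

Your two series differ in more than acetylcholine, because the fluid brings its own choline, which choline oxidase detects directly. After dilution this should be roughly a few tenths of a micromolar. It adds an offset that a background taken in the same fluid largely removes, and it would alter the slope only near saturation, which your linearity argues against. The fluid's cholinesterases may also hydrolyse some of the spike, but the resulting choline is still detected, so little signal should be lost.

At −0.7 V, gold also reduces oxygen, and the oxidase consumes oxygen, so that background need not cancel exactly. The charge is therefore best treated as an empirically calibrated response. Both media are mostly the same PBS, however, so with matched aeration this should barely affect the comparison.

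Provided the enzyme-free controls are flat, you could claim that added acetylcholine is detected linearly over the tested range in tenfold-diluted pooled cerebrospinal fluid, with slightly lower sensitivity than in buffer. Report the slope ratio and each medium's detection limit, multiplying the fluid's limit by ten when referring to the original sample. This would not demonstrate performance in undiluted fluid or measurement of endogenous acetylcholine, which is much scarcer than the choline your sensor also detects.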